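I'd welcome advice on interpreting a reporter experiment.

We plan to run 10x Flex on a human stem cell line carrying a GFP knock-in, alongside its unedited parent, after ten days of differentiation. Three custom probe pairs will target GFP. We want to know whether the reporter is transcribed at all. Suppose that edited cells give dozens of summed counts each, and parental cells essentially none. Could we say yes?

Your total pools detectors that may work very unequally, and poor detectors make a target seem rarer than it is. Flex probes against one transcript can be a hundredfold apart or more, leaving one to provide nearly every count. That makes per-probe means worth examining when the claim concerns relative abundance.

It may well happen with your GFP probes. To mislead you, however, lost signal would have to change the answer, and losses cannot manufacture a positive. Whether one probe or three supplied those counts, the transcript was detected, and the parental line controls for off-target signal. Use the ordinary total and report that the reporter is transcribed.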